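Mapping the protein MPP8 is meant to reveal where the gene-silencing complex HUSH sits on chromosomes. But MPP8 also occupies DNA without the rest of that complex, so a stronger signal can conceal a loss of HUSH itself.

PCR with genus-specific primers is meant to inventory Pseudo-nitzschia diatoms. In Arctic samples, a diatom from another genus matches the primers too, and is tallied as an extra species unless the products are checked against known sequences.

Both methods give one name to signals from two sources.

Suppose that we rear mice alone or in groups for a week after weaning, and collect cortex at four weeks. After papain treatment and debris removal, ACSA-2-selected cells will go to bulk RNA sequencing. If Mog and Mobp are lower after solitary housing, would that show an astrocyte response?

The parts line up as follows.

- ACSA-2 corresponds to MPP8 and the primers.
- Astrocytes correspond to HUSH and the intended genus.
- Oligodendroglia correspond to independent MPP8 and the other diatom.

Such eluates can hold roughly 60% astrocytes and a third O4-positive oligodendroglia, probably owing to a shared antigen. Fewer of these would lower both genes even if astrocytes were unchanged.

Bulk reads don't reveal their cell of origin, so separate the cells first. Incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, run a column, and then select the flow-through with ACSA-2. Expect, tentatively, 85% astrocytes and 6% O4-positive cells. Check the latter in both housing groups, and attribute myelin transcripts to astrocytes only if in situ hybridization finds them there.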